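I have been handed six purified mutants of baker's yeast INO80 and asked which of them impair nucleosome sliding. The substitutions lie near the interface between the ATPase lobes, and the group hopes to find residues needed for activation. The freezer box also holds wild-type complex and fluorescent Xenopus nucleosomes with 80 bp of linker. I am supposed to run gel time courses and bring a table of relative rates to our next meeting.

A quick table could label an important residue as dispensable. On frog nucleosomes, even wild type runs around 45 times below its pace on yeast ones, and the lobe closure that follows nucleotide binding is not evident. I would be scoring activation mutants against a reference that is probably already poorly activated, and I cannot assume that this cancels in a ratio. A normal response to linker length would not reassure me, since that occurs with both kinds of histone.

My first job is therefore to refold octamers with yeast H2A, H2B and H3. Changing only the dimers would leave about a sevenfold shortfall, whereas keeping frog H4 makes no more than a twofold difference.

I will use the same DNA, mix 10 nM nucleosomes with 40 nM complex, and confirm saturation for each mutant. Working at 10°C should let me catch the early points. I will fit y = p + (y0 − p)exp(−kt), taking y0 and p as the initial and final remodeled fractions, and tabulate each k relative to wild type on the new substrate.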